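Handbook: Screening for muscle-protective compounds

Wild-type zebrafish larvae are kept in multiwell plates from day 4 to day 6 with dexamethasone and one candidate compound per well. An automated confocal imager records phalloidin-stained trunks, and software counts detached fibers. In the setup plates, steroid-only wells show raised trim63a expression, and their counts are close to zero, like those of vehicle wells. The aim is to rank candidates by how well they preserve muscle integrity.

Plates are usually fixed straight from the incubator, but that leaves no damage for a candidate to prevent. Resting larvae probably strain their weakened fibers too little to tear them.

1. Prepare duplicate plates with vehicle and steroid-only controls. Keep one at 28.5 °C to measure resting damage.
2. When dosing ends, hold the other at 39 °C for 1 hour without anesthetic. This is the essential step, because heat provokes swimming and exposes fragility. Avoid warming before dosing, which can protect fibers.
3. Match volumes and measure temperatures in edge and center wells, since plates warm unevenly.
4. Watch activity, because a sedating compound could look protective.
5. Record deaths, add 0.2 mg/mL tricaine, and promptly fix in 4% paraformaldehyde at 4 °C for at least 18 hours to preserve the damage.
6. Stain, image, and compare candidates with heated steroid-only wells, which define unprotected muscle.

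These settings rest on limited evidence. Before screening, adjust the time to give mild steroid-only damage and nearly intact vehicle controls. Describe hits as reducing detachment under heat challenge.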